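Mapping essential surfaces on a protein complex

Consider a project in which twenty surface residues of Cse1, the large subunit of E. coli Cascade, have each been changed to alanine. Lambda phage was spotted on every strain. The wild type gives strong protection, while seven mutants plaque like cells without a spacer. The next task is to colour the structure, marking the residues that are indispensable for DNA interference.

Before colouring those seven residues, retest the mutants by plasmid transformation. Plaques can hide weak interference completely, probably because repeated infections overwhelm it, whereas a colony depends on plasmid establishment in one cell. Induce Cascade, Cas3 and guide, prepare competent cells, and electroporate target, escape-mutant and empty plasmids separately. Calculate log10(empty efficiency / target efficiency) and subtract the no-spacer value. A reproducible drop confined to the target means the residue is not indispensable. Evidence for this greater sensitivity is limited, so include a known weakened mutant alongside the wild type.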